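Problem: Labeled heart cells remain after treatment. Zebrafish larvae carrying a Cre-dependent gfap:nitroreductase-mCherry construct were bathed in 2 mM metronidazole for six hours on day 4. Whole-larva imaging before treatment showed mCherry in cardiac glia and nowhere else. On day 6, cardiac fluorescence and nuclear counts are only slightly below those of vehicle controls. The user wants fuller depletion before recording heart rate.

Strengthen and lengthen the bath. Try 5 and 10 mM freshly dissolved metronidazole for 24 hours, protected from light, since a brief, weak exposure often leaves survivors. Cardiac glia only begin appearing around day 4, so extend treatment through day 5 with fresh solution if needed and tolerated.

A stronger bath would be a poor remedy if the brain, spinal cord or retina also expressed nitroreductase. Those cells would be damaged as well, confounding the heart rate, and delivery through the caudal vein would be worth trying. In these larvae, the enzyme's fluorescent tag appears only in the heart. The genetics already supplies the selectivity, so immersion remains the right route.

Run vehicle-treated carriers and drug-treated siblings lacking the enzyme alongside each condition. On day 6, count nuclei and calculate loss from background-corrected mCherry as 1 − treated mean / vehicle mean. Keep the mildest treatment that gives adequate depletion, and reduce it if the enzyme-free siblings become unwell. Wash out the drug and record all heart rates at the same temperature.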